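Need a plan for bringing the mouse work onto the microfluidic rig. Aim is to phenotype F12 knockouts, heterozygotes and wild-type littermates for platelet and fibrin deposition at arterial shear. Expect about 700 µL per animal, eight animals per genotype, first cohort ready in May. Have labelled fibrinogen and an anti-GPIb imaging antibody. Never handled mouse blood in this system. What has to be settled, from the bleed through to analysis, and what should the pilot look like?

Pilot on four to six spare wild types before May, settling the bleed first, since a poor draw activates clotting. Take vena cava blood under terminal anaesthesia into one-tenth volume of 3.2% citrate, avoiding heparin and corn trypsin inhibitor. Count platelets, run within an hour and recalcify at the inlet.

Use paired spots at 1,000 s⁻¹, collagen upstream and collagen plus tissue factor downstream. In human blood, collagen alone makes little fibrin in short runs, so FXII dependence can show better with tissue factor. This varies between setups and needs checking in mice. A 50 µm by 1 mm channel uses 25 µL/min, allowing three six-minute runs plus dead volume. Confirm that the GPIb antibody is non-blocking.

In the pilot, titrate tissue factor for repeatable fibrin that FXIIa inhibition suppresses. If that fails, try collagen with kaolin.

For the cohort, run duplicates plus a high tissue factor control, which may still differ by genotype. Work blinded, with littermates together. Analyse platelet coverage, fibrin coverage and onset per mouse. Heterozygotes may well look normal.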